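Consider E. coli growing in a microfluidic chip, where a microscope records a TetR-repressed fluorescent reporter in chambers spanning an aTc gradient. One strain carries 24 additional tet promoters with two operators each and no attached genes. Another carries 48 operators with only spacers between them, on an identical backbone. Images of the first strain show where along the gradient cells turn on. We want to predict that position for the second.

Fluorescence depends on free active repressor, R. In a simple equilibrium model without inducer, total repressor T is either free or bound:

T = R + NR/(D + R).

Here N is repeats × operators per repeat × plasmid copies, and D is the sites' effective dissociation constant.

Equal N implies equal R only if D is also equal. However, bare operators sequester TetR better than promoter-embedded ones, which this model represents as a smaller D. Transcription initiation, which requires no downstream gene, may be responsible, but this is unproven and spacing could contribute.

At fixed T and N, reducing D reduces R. Basal fluorescence therefore rises. The fully induced level changes little, so fold induction falls. Less aTc is needed to inactivate the remaining repressor, so the second strain should turn on nearer the dilute end.

The equation gives a direction, but no general ratio of D values is known. Extend the gradient downward and image several lengths of each architecture alongside the empty backbone. Fit the midpoints and plot them against N. At equal midpoints, N(promoter)/N(bare) estimates the bare sites' relative potency.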